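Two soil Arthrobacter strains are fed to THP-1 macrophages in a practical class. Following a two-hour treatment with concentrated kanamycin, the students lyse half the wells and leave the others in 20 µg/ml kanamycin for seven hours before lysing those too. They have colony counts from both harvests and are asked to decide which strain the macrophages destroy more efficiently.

Question 1: Both strains were handled identically. Why can't these counts settle the matter?

Answer: Kanamycin enters macrophages with the fluid they ingest and can act on bacteria inside. Equal exposure harms strains unequally when their sensitivities differ, so an apparent difference in clearance may come entirely from the antibiotic.

Question 2: Would showing that 20 µg/ml barely kills in medium remove the concern?

Answer: No. A dose with little effect in medium can still reduce intracellular numbers over hours. No dose is established as safe, and the effect's size in these strains must be checked using wells with and without it.

Question 3: How should the class repeat the work?

Answer: They should use the lowest dose that fully kills both strains within two hours, wash three times, collect baseline lysates, and then incubate without any antibiotic. Final colony counts divided by baseline counts give survival. To detect extracellular regrowth, they should plate supernatants at the start, middle and end. Unless those totals are small beside the lysate totals, they need better killing and washing, medium replacements, or an earlier endpoint.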